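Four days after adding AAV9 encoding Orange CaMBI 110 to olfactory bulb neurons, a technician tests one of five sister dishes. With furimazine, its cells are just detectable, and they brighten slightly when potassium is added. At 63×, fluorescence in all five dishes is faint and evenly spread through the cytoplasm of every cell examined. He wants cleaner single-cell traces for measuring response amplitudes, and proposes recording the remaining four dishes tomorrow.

**1. When would an extra day be a mistake, and is that the case here?**

Waiting backfires when CaMBI 110 has accumulated enough to form puncta. Such cells fluoresce but yield little bioluminescence and no response, and strongly expressing cultures can reach that state by day 5. Here, fluorescence is faint and even at high magnification. Aggregation is therefore not causing the weak signal. The ordinary explanation, that the cells have made little sensor so far, fits, and he should wait the day as proposed.

**2. How should he make the recordings?**

He should look at fluorescence again while choosing fields tomorrow, since the time course is not firmly established and the cells themselves are the best guide. Any that have developed puncta should be set aside before he sees their responses, and their fraction reported. He then adds 100 µM furimazine and images through a high-aperture 40× objective with no emission filter, using 2×2 binning and 2-second exposures. After collecting enough resting frames to define the baseline, he raises potassium to about 30 mM final concentration and continues recording.

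**3. How should he calculate and check the amplitudes?**

First he subtracts background from each cell's signal to obtain L(t). Resting light falls as substrate is used, so for a short recording he fits the unstimulated frames to B(t) = (B₀ − P)exp(−kt) + P. Here B₀ is the initial brightness, k is the decay constant and P is the plateau. The response is L(t)/B(t) − 1, and its peak after potassium gives the amplitude.

He should expect modest increases, since the sensor's entire range may be only about threefold. A calcium-insensitive luciferase control should stay nearly unchanged on potassium addition. If it does, he can interpret the neurons' brightening as a calcium response in the usual way.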